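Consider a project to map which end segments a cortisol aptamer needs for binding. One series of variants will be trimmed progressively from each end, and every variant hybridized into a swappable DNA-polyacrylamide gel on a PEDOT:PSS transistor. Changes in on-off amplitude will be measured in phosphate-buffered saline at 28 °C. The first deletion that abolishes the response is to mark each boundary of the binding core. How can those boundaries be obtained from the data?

Begin with what produces a response. For simple one-site binding, the occupied fraction at free cortisol concentration c is c / (K + c), where K is the apparent dissociation constant. If the signal is proportional to occupancy, then

ΔA = S(T) × c / (K(T) + c).

Here ΔA is the amplitude with cortisol minus that without, and S is the signed change at saturation at temperature T. A zero can mean either that little is bound or that S is near zero. The proposed map assumes the former.

Yet S can be negative around 20 °C, negligible at 25 to 30 °C and positive around 35 °C, with binding in solution intact where the signal is absent. A plausible, unconfirmed explanation is that binding compacts the charged layer in the cool and extends it in the warm. The complete pattern is known for a single sequence, and another reverses without being silent at 25 °C. Each deletion thus needs its own measurement.

1. Isolate S by making c much larger than K. Dose well above the solution dissociation constant, since immobilization can weaken apparent affinity.

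2. Measure ΔA at about 21, 25 and 35 °C and at the planned 28 °C, keeping its sign. This is the crucial step, because extra cortisol cannot rescue an S of zero.

3. Require repeatable results and flat vehicle-only and nonspecific DNA controls. Suspect an artifact if controls reverse, and compare only signs across device batches.

4. Estimate K by a separate titration at each responsive temperature.

5. Where ΔA vanishes, run isothermal titration calorimetry at that temperature, since binding heat doesn't depend on S. A curve clearly unlike the dilution control shows that the free variant binds. Allow for much more sample.

Keep every variant that responds at any temperature, or binds by calorimetry, among the binders. Draw a boundary only where both kinds of evidence are lost.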